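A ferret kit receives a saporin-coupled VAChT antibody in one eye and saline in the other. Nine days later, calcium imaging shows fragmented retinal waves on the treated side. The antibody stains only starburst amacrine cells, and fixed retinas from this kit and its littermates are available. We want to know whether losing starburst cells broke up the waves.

Staining reflects binding in fixed tissue, but death depends on living cells' uptake and vulnerability. Selective staining therefore cannot establish what died. Horizontal cells can suffer as badly as starbursts while photoreceptors look normal and most ganglion cells remain.

It follows that counts must span every layer. Stain vertical sections for ChAT and for calretinin, which includes horizontal cells. For each class separately, compute loss = 1 − (treated density / control density) at matched eccentricity. Collateral losses may differ between preparations. If yours are substantial, the fragmentation is a treatment effect whose cellular cause remains open.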